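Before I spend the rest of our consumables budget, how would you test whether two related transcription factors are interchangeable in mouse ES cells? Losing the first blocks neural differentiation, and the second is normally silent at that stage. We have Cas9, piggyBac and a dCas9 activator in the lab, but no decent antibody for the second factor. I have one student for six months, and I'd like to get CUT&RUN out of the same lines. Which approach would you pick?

I'd use piggyBac to put doxycycline inducible, identically tagged cDNAs into the factor 1 knockout. A shared 3xHA or V5 tag lets you compare protein levels and do CUT&RUN with one antibody, and the work fits into six months.

- In months one and two, make pools carrying factor 1, factor 2 or empty vector, ideally in two knockout clones, and keep wild type alongside. Also make and freeze untagged pools of both factors, with an IRES fluorescent reporter. Allow about six extra weeks if you still need the knockout. Confirm that tagged factor 1 rescues before spending more, and move the tag if it doesn't.
- In month three, titrate doxycycline from about 10 to 1,000 ng/ml, inducing when factor 1 normally appears. Match tagged factor 1 to its endogenous level, then match factor 2 by the tag. Stain as well as blot, since inducible transgenes can silence patchily during differentiation.
- In month four, run three independent N2B27 differentiations, scoring Sox1 and Pax6 around days five to six and TuJ1 later. Include uninduced wells to catch leakiness.
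- In months five and six, do CUT&RUN on 100,000 to 500,000 cells per sample, with three replicates and the empty vector line as the tag control. Harvest about 24 to 48 hours after induction, before fates diverge, or you will mostly be comparing cell types. Pilot the antibody first and reserve the sequencing money now.

Rescue at matched levels supports interchangeability for this step. If tagged factor 2 fails or needs high doses, test the untagged pools before paying for sequencing. A tag can spare a protein's own function yet stop it replacing a relative, though this is probably less likely with a small epitope. Rescue by untagged factor 2 shows it can substitute, while rescue only at high doses suggests it is a weaker substitute. Failure where untagged factor 1 works supports a real difference, although the reporter confirms only the transcript.

Knocking factor 2 into the factor 1 locus, tagged only if the tag proves harmless and with a matching factor 1 control, is the stronger test of native timing and dose. Choose it if silencing or dose sensitivity defeats the pools, allowing two to three months for validated clones. I'd skip the dCas9 activator, because without an antibody you couldn't tell failed rescue from too little protein.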